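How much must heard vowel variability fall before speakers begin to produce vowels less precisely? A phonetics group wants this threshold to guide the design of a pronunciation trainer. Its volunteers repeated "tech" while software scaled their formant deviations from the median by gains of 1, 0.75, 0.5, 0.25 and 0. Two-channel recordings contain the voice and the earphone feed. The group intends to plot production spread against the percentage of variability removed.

Let p be a produced deviation and g the gain. The requested heard deviation is g × p. Imperfect tracking and filtering add an error e, so the delivered deviation is h = g × p + e.

If e has zero mean and is uncorrelated with p, then mean(h²) = g² × mean(p²) + mean(e²).

At large gains the first term dominates, which explains why magnification can be accurate. Near zero, the error term sets a floor. Because natural deviations are small, about half their size can survive. The horizontal axis therefore cannot be taken as 100 × (1 − g).

Since logged targets omit e, we must measure the audio. Track both channels independently offline and average matching windows. Express each formant as c = 1200 × log2(F / baseline median), using that speaker's offline median for the vowel and window. With D = sqrt(c1² + c2²), the surviving fraction is R = mean heard D / mean produced D.

Plot spread against 100 × (1 − R), and choose the trainer's gain from those measurements. The rough floor comes from one implementation and intermediate gains are unverified, so calculate R for every speaker and setting.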